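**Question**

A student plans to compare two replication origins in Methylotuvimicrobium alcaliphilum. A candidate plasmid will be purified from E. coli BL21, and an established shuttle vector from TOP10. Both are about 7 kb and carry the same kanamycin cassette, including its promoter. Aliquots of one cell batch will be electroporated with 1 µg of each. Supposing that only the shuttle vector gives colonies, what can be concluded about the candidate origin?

**Model answer**

Poor expression of the resistance gene is the obvious concern, but the cassettes are identical.

What remains unmatched is the strain that manufactures each plasmid. A colony requires DNA to survive entry before it can replicate, and survival can depend on methylation acquired in the previous host, probably through protection from restriction. Loss on arrival and failure to replicate both leave a blank plate.

BL21, like other B strains, has no Dcm, while TOP10 has Dam and Dcm. The design is thus likely to penalise the candidate, and a functional origin might be discarded. Nothing can yet be concluded about it.

For M. alcaliphilum, electroporation calls for plasmid from a Dam⁺ Dcm⁺ host, as DNA made without Dcm can fail altogether. The warning about BL21 is inferred from its genotype, but the remedy is cheap. The student should prepare both plasmids in TOP10, pulse them beside a no-DNA control on about three occasions, and verify colonies by PCR. Efficiency is colonies divided by the product of micrograms of DNA and fraction plated. Only a deficit that persists with matched sources points towards the candidate itself.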